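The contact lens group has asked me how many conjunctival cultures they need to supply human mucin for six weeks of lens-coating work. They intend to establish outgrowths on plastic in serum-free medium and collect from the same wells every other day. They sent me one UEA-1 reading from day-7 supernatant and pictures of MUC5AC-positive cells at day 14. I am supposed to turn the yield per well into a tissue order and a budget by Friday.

Conjunctival outgrowths can go on staining and releasing mucin when their MUC5AC message is undetectable and hardly any full-size protein remains. That day-7 yield may be a reserve draining away. If I multiply it across six weeks, I could promise a supply that dwindles in two. With this medium and surface, that is what I expect.

So Friday's budget should cover a pilot. Above all, I need day-0 RNA and protein from each donor's dispase-released epithelium, or I will miss the steep early loss. Then I need parallel outgrowths at one and two weeks, with the original tissue removed.

I'll start with MUC5AC RT-qPCR, subtracting the average Cq of TOP1, RPL13A, ATP5B and CYC1 to get ΔCq. Provided efficiencies are close to 100%, what remains is 2^−(ΔCq cultured − ΔCq fresh). No signal means something only if those genes and the fresh MUC5AC amplify.

Next I'll blot reduced lysates using 3–8% Tris-acetate gels and measure the MUC5AC smear at about 500 kDa and up, per microgram loaded. Surviving 100–200 kDa bands won't reassure me, and neither will MUC2 or MUC6.

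I'll repeat their lectin assay on cells and medium separately, always collecting for 48 hours and dividing by cell protein. A high secreted-to-stored ratio can hide two falling numbers, and UEA-1 binds more than MUC5AC. For context, I'll count round and elongated positive cells separately and stain for CK13 and MUC1.

I'll size the order only if measurable message, a clear smear, storage and release all last through week two. The evidence is slim and offers no established limits, so pilot donors must set my minimum levels and sister wells my tolerance for decline. Even passing cultures need following to week six. A failure won't tell me whether goblet cells shut down or were overgrown, but either way I couldn't budget on a steady yield.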